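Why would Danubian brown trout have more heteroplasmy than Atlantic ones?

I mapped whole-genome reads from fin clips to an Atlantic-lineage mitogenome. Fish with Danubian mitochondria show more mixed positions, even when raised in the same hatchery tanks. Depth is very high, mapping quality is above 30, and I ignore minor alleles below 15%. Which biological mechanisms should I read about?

Check your reference first. Fish from the more distant lineage tend to collect false mixed calls, and those calls can survive every filter you list. Choose a complete, reliable mitogenome near the root of each lineage, and map all fish to each separately with unchanged settings. If Atlantic fish also get worse on the Danubian sequence while Danubian fish improve, you are seeing reference bias. Recount, filter and compare using each trout's own lineage reference. Look into biology only if the excess survives, remembering that nuclear copies and contamination can also produce mixtures.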